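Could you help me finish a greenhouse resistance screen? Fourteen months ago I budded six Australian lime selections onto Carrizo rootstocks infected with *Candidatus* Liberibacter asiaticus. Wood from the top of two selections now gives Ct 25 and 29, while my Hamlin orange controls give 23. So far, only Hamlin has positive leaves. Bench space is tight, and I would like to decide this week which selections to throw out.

Keep both for now. Bacteria probably arriving from the rootstock can make even the topmost wood strongly positive without leaf infection or transmission, so those values cannot justify discarding anything.

Continue testing midribs and flush. Graft apical budwood onto healthy sweet orange and check recipient leaves at 12 and 24 months. Last, cut the scions to 5 cm above the union and test regrowth after 30 days, which takes no extra space. Treat Hamlin identically to confirm that each test works. Discard only for reproducible leaf infection or transmission comparable to Hamlin.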